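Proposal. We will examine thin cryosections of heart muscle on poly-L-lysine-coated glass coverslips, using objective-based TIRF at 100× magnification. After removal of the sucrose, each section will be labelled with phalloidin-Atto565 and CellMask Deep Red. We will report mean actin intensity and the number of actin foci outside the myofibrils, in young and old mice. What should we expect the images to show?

Review. You should see striated myofibrils and cell borders, but I am less sure what the foci will mean. You are applying two probes to one specimen and viewing only the layer nearest its support. Good behaviour by each probe separately does not guarantee good behaviour together, and in that layer even a little deposited label can rival the specimen.

There is a specific reason to wonder about your pair. On waveguide chips, sections given phalloidin and CellMask acquire dense bright spots of actin label, whereas those given phalloidin alone do not. Both the Atto565 and Atto647N conjugates are affected. The evidence is thin, the mechanism is unknown, and the spots have not been shown on coverslips, so I cannot say that you will get them. If you do, both of your measures could read high, and deposits might be described as disordered actin.

Please add a pilot. Stain adjacent sections on separate coverslips, one with phalloidin alone at about 1:100 and one with CellMask at 1:2,000 as well, for 15 minutes. Image them at identical settings, including the bare glass. A blank coverslip given both dyes is no substitute, because it cannot distinguish the pairing from one dye sticking. If spots appear only with the combination, put the stains on separate sections throughout, and take every actin measurement from those without membrane dye.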